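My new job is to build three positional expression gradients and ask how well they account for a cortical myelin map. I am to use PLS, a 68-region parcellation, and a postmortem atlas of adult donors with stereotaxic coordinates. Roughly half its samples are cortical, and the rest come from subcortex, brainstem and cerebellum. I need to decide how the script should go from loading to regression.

My instinct is to load only what I will eventually plot. That would mean estimating a direction from a narrow slice of the available variation, though. Within a slice where everything is much alike, local quirks can compete with the broad trend, whereas distant, dissimilar observations can anchor it.

Cortex would be my slice. Its gradients are probably pieces of brain-wide axes, perhaps developmental ones, although that is interpretation. By discarding the other half of the atlas, I would risk a lower R² for myelin, and would report it as the limit of what these gradients can explain.

So the cortical filter goes late in the script, at surface projection, and the PLS gets the entire brain. I will correct donor effects over all structures at once, fit expression against standardized (|x|, y, z), and confirm by cross-validation that three components suffice. Then I will interpolate the cortical scores, average within the 68 regions, and run one joint regression. I shouldn't promise a gain on the strength of one atlas, so a second branch will fit cortex alone, and I will bootstrap the difference in R².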